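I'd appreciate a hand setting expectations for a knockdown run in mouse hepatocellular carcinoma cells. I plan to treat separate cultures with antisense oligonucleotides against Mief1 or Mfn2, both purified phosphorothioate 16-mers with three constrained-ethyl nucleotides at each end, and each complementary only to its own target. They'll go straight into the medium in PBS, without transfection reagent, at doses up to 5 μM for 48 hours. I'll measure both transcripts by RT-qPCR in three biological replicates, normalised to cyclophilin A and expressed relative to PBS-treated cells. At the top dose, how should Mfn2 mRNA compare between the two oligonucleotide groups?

Let's picture what a cell experiences. Within minutes, phosphorothioate oligonucleotides stick to its surface proteins, and over hours it takes them into endosomes. Most stay there, but a small fraction escapes to the cytoplasm and nucleus. The backbone and constrained-ethyl ends resist nucleases, while the central ten nucleotides, assuming the usual DNA gap, recruit RNase H1 to the matching RNA. Exposure continues until harvest, so at 48 hours we should still be seeing active silencing.

Will enough get in without transfection? Free uptake varies among lines, but micromolar doses of this potent chemistry for two days are reasonable conditions. We would expect uptake to affect the depth of knockdown more than its direction.

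Could the oligonucleotide load itself stress the cell and shift fusion and fission transcripts? PBS does not control for that. However, both treated groups receive the same chemistry, length and dose, so a sequence-independent effect is largely shared. To erase the contrast, it would have to suppress Mfn2 nearly as thoroughly as direct cleavage does, which is unlikely with purified material and no transfection lipid. Losing Mief1 may alter mitochondrial shape, but that gives us little reason to expect a comparable fall in Mfn2 mRNA.

At 5 μM, we should see substantially less Mfn2 mRNA with the Mfn2 oligonucleotide, roughly 10 to 40% of the PBS level if uptake is good, while the Mief1 group stays near 100%. The reciprocal pattern for Mief1 mRNA would confirm that both entered and acted selectively.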